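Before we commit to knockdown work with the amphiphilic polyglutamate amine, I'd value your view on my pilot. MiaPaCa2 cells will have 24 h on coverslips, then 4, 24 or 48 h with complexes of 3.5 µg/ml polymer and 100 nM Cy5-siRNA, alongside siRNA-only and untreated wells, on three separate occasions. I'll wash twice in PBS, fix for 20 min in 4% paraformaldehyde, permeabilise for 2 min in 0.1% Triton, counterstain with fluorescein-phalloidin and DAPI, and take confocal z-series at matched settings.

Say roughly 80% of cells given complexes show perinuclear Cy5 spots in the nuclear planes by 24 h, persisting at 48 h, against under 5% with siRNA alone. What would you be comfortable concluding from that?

My first reading is that the polymer carries siRNA into most of the cells, since 80% against under 5% on three occasions is a large difference.

What could undo that is surface binding. Cationic complexes stick to membranes and glass, two PBS washes won't remove them all, and spots above or below a cell can look internal in a projection. But you're scoring confocal sections, roughly a micrometre thick with a high-aperture objective, through nuclei several micrometres deep. Complexes on the coverslip or on top of the cell would be brightest in other planes, and those on its sides would follow the phalloidin outline. Surface material wouldn't give spots clustered beside the nucleus, at its own depth, in four cells out of five.

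So the uptake reading holds. I'd be comfortable saying that the polymer delivers Cy5-siRNA into roughly 80% of MiaPaCa2 cells by 24 h, with the label accumulating in perinuclear spots and persisting at 48 h, while free siRNA barely enters. That's a good basis for going ahead with the knockdown experiments.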